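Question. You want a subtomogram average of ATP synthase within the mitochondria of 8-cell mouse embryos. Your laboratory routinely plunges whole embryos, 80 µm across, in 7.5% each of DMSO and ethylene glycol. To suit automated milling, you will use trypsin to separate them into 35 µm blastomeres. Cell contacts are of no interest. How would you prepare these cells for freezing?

Model answer. Trypsin is the obvious concern, but it acts at the cell surface, and the target lies inside mitochondria.

More important is that the only recipe at hand was developed for a more demanding specimen. A safeguard sized for a difficult job usually succeeds on an easier one, and that success discourages anyone from asking what the extra costs. Here, the whole-embryo dose would pass inspection for ice crystals while making the enzyme stand out less from its solvent. Alignment would suffer, by an uncertain amount, and the blur might be mistaken for flexibility.

The aim is therefore the lowest dose that reliably vitrifies. For these blastomeres it is 2.33% of each cryoprotectant, as 1.75% is insufficient. I would equilibrate in KSOM for 3 minutes at 1.75% each and 3 minutes at 2.33% each, spread the cells well apart, blot for about 6 seconds and plunge into ethane. On a different freezer, I would bracket 2.33% and keep the lowest dependable concentration.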